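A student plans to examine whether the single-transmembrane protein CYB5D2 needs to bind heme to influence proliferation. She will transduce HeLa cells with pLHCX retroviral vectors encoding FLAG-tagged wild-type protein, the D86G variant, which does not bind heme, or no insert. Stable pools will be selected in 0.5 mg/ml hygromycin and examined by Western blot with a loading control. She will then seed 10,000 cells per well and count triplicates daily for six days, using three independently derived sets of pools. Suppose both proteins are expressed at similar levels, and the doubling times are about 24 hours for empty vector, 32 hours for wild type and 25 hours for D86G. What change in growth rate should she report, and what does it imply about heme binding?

Let's follow a cell through this. It survives selection, makes CYB5D2 continuously, is trypsinised, reattaches and starts dividing. Could D86G misfold and stress its endoplasmic reticulum? That would usually slow growth, yet these cells grow almost like the vector controls. Stress would have to speed division enough to cancel a seven-hour delay, which is implausible. Wild-type overload is also unlikely, since an equal amount of mutant is tolerated. Similar expression doesn't prove normal folding, so we attribute the difference to heme with the usual point-mutant qualification.

Does our cell run out of room? Six days gives at most roughly 640,000 control cells, which a fed six-well culture can accommodate. We fit the exponential portion, excluding any attachment lag or late crowding.

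Taking ln 2 over doubling time, we get 0.69 per day for vector, 0.52 for wild type and 0.67 for D86G. She should report that wild type lowers growth rate by 25%, corresponding to a 33% longer doubling time, while D86G lowers it by only about 4%, which may be indistinguishable from vector. This supports heme binding being required for most or all of the growth suppression by overexpressed CYB5D2 in HeLa cells.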